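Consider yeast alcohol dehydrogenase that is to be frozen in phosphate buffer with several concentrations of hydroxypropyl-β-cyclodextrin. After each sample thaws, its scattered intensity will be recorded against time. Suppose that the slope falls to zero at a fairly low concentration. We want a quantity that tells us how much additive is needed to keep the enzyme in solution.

Assume, for simplicity, dilute particles that scatter independently and remain suspended. Let a fraction f of the total concentration c lie in aggregates of mass M and angular scattering factor P, with the rest in molecules of mass m. Then intensity follows

I ∝ c[(1 − f)m + fMP].

Once f and aggregate size stop changing, dI/dt = 0, whether f is near zero or near one. The slope therefore cannot determine f.

Now centrifuge, assuming that all aggregates sediment. The supernatant contains c(1 − f). Its blank-corrected absorbance at 280 nm, A, is proportional to that concentration, while a matched, never-frozen sample gives A₀, proportional to c. Hence

f = 1 − A/A₀.

The two criteria can lie far apart. For glutamate dehydrogenase in phosphate, this additive abolishes the slope at 1 mM but precipitation only at 75 mM. Other proteins can benefit below 1 mM, so measure f for the yeast enzyme at zero and from 0.1 to 100 mM. Select the lowest dose giving f near zero, then verify size and activity.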